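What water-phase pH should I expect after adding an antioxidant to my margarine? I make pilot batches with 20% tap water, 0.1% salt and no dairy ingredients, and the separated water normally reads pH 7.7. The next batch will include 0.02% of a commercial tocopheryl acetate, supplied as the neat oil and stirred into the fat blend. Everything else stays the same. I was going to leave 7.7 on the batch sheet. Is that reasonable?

The pH of a margarine's water phase is set by everything that dissolves in that water, including any unadvertised ingredients of an additive. The thing to ask is therefore what your antioxidant product brings into the droplets.

This causes trouble with some water-soluble plant extracts. A green tea powder may be only a fifth catechins, and the remainder may include acid to keep them stable. That can consume the bicarbonate in tap water and bring the pH down to the low fours, although the catechins alone would suggest 6 to 7. With such a powder, you would measure the actual lot in your process water before predicting anything.

Your additive is neat tocopheryl acetate. It stays in the fat, does not act as an acid and comes with no water-soluble carrier, so it has no way to cause that drop. Keep 7.7 on the sheet and make the batch as planned. Your routine check is enough: melt a sample at 80 °C, draw off the water and read it once it reaches room temperature.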